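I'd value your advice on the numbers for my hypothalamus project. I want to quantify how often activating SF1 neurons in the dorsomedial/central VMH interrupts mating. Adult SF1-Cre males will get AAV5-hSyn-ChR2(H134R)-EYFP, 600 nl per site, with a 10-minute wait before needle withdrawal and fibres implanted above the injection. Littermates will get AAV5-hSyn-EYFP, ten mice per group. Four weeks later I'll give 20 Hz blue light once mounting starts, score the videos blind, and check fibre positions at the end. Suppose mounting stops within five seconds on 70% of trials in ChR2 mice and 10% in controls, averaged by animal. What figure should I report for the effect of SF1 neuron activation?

The subtraction gives 60 percentage points, but what it measures depends on which cells express ChR2. Targeting through a Cre line relies on a vector that stays silent until Cre recombines it, usually a DIO or FLEX construct. AAV5-hSyn-ChR2(H134R)-EYFP, as written, has no such switch. The synapsin promoter drives expression in neurons generally, so the SF1-Cre genotype provides no selectivity, and off-target recombination is beside the point.

Could anatomy supply the selectivity instead? The virus and light would have to stay almost entirely within the SF1 population. A 600 nl injection will probably reach the ventrolateral VMH and surrounding hypothalamus, including non-SF1 neurons that influence mounting and aggression. Waiting ten minutes limits backflow but does not prevent that spread. Neither EYFP controls nor correct fibre placement can identify which neurons stopped the mating.

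You therefore have no figure attributable to SF1 neurons from this design. You could report a 60 percentage point increase in interruption (70% versus 10%) from nonselective stimulation of neurons in and around the VMH. For your intended question, use AAV5-hSyn-DIO-ChR2(H134R)-EYFP with a matching DIO-EYFP control, reduce the volume, and confirm expression in SF1 cells and its absence in Cre-negative mice.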